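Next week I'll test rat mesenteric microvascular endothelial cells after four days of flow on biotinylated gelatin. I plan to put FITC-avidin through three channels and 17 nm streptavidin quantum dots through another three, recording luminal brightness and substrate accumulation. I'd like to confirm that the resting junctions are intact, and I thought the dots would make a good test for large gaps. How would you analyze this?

Let avidin answer the junction question. Even sound monolayers in this system give dots roughly four times avidin's reading, so bright dots don't demonstrate gaps. Whether they cross or merely lodge on or in cells is still uncertain.

For each probe, divide accumulation slope by luminal brightness and multiply by channel volume per wall area. Report the dot value separately as apparent permeability. As a practical leak reference, finish with 10 nM platelet-activating factor. Accept the monolayer if avidin deposits are barely visible at rest and build along borders after stimulation.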